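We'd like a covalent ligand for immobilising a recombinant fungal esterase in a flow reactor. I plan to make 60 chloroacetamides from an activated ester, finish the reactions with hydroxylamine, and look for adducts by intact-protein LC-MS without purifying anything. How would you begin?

Begin by testing the quench. Certain OTU deubiquitinases lose their MS signal with hydroxylamine-quenched libraries, an uncontrolled observation from screening, so treat your esterase's tolerance as unknown.

In one run, measure absolute protein signal with DMSO and with quenched and unquenched reagent blanks. If only the unquenched blank preserves it, omit hydroxylamine, keep reagent-only controls and reject multiple labelling. If neither does, purify the products. A tolerant esterase will give matching signals with DMSO and the quenched blank. On that result, screen all 60 as planned and confirm hits after purification.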